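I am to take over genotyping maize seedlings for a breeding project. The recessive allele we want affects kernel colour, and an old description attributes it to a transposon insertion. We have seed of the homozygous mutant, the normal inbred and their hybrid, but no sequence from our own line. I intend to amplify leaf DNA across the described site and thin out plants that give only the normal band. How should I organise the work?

Before thinning anything, I must run the primers on the known mutant, inbred and hybrid, with a DNA-free control that stays blank.

My reason comes from Drosophila. In ebony e^1 stocks Bloomington #1658 and #8443, PCR over the annotated insertion gives a band of about normal size, though results aren't uniform between labs. Fly workers can turn to e^11, a deletion allele with a product about 500 bp shorter. None of this establishes how my maize behaves, but the same mismatch would have me pulling up the plants we want.

If all three references differ, I'll proceed. If the mutant is blank, I'll test its DNA at another locus and try a transposon primer. If it or the hybrid looks normal, I'll try repositioned primers, then a linked polymorphism, validating each on those references.

My benchmate asks, "Do we know what makes the flies do that?"

I answer, "The cause is unsettled. The lesion might lie elsewhere, or the primers might miss a real insertion. Our check is useful either way, so I'll sow the reference seed today."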